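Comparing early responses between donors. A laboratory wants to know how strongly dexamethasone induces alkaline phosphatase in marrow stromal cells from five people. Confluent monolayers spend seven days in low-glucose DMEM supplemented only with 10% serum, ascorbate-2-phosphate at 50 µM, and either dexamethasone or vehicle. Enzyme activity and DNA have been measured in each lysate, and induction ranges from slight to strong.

Most workers would divide activity by DNA and compare each donor's treated and vehicle wells, and that is correct here. Such comparisons become confounded when medium contains millimolar β-glycerophosphate, because donors liberate different amounts of phosphate, which itself shifts osteoblast markers. These cultures contain none, and the ascorbate derivative can contribute only 0.05 mM against a background near 1 mM. Calculate fold induction as usual, with replicate cultures for each donor. Reports on phosphate effects are mixed, and a quick assay of leftover culture medium can verify that exposure was similar.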